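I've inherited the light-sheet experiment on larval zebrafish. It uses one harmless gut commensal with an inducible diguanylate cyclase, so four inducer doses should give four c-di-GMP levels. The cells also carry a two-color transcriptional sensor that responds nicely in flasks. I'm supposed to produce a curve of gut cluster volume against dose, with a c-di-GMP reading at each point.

These images come from cells making more reporter as c-di-GMP rises, so any side effect could grow with dose and distort both measurements. I'll therefore take volumes from separate larvae whose bacteria have constitutive GFP in place of the sensor, matching inoculum, inducer and timing. I don't know that this sensor disturbs clustering, and flasks can't tell me. Starting at the highest signal, I'll compare cluster size, number and compactness between versions. Doses that match get a sensor reading, and the others get marked as not reliably measurable in the gut.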